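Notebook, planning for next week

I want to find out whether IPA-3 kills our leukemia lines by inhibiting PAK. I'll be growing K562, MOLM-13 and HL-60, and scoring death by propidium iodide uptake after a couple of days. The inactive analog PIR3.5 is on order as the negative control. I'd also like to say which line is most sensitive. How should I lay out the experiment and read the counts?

I should run PIR3.5 beside both vehicle and IPA-3 in every line, and rely on it only where it stays near vehicle. It is only mildly toxic in most leukemia lines, but HL-60 is on my list. There, 20 μM for 48 hours kills about nine cells in ten, while IPA-3 kills about three in ten. Nobody knows why. The compound itself is a likely reason, though lot, stock or culture conditions could contribute, so I need to see what my own cells do.

First, I'll bring each line to 2×10^5 cells/ml and split that one culture into DMSO, 20 μM PIR3.5 and 20 μM IPA-3, with the solvent matched. I'll count dead cells at 48 hours and keep the three values separate.

Second, I'll look at the analog before the inhibitor. If it sits close to DMSO and IPA-3 kills, I have a usable control in that line, which is still short of proving PAK dependence.

Third, if the analog kills substantially, I won't subtract its death or write "off-target" beside IPA-3. The two molecules need not have the same side effects. I'll check a second lot, then try an unrelated PAK inhibitor and genetic depletion. If knockdown seems to do nothing, I'll confirm that phosphorylated PAK2 (Ser141) fell before believing it. In Jurkat cells, siRNA can remove most PAK2 and leave most of that signal.

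Fourth, my ranking needs an exposure check. Equal doses leave different amounts of IPA-3 associated with the cells, and some lines accumulate more per cell when sparse. The drug is fluorescent, so I'll take unstained samples at one hour and read them on the cytometer with 405 nm excitation and 450 nm emission. I'll subtract the untreated mean, divide by cell volume and put that estimate beside each death count.

I'll book the cytometer for both time points and plate all three arms for every line.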